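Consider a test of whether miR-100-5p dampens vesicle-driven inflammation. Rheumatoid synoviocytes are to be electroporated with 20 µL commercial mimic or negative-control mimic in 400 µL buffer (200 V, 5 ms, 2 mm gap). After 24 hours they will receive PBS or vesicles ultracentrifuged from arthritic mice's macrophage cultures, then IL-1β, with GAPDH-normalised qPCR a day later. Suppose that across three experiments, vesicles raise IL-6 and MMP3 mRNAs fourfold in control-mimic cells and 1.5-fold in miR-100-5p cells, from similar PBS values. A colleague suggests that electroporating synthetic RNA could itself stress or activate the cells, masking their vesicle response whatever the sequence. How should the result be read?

The pulse is substantial: 200 V across 2 mm gives 1 kV/cm, and 5 ms could warm a saline-like buffer by roughly 10 to 20 °C. Assuming a typical 20 µM stock, the mimic is at about 1 µM in the cuvette. Some cell loss, RNA sensing or competition for Argonaute is therefore plausible. However, control-mimic cells receive the same pulse and RNA load and still respond fourfold. Any sequence-independent effect is already included in that figure, so it cannot explain the fall to 1.5-fold.

A ceiling could matter because IL-1β strongly induces both genes. If the miR-100-5p cells were already more activated, they might have little room to rise. That would require a baseline roughly 2.7 times higher, whereas the PBS values are similar and the controls show that a fourfold rise is available. A general shift in GAPDH would likewise be expected to show in those baselines.

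Timing also fits. Membranes reseal within minutes, and acute stress should largely subside during the 24-hour recovery. Loaded mimic usually persists for several days, and slowly dividing synoviocytes will dilute it little before harvest at about 48 hours.

The result is best read as a sequence-dependent dampening by the miR-100-5p mimic of the vesicle-driven rise in IL-6 and MMP3 mRNAs in IL-1β-stimulated cells. The increment above baseline falls from 3 to 0.5, or by roughly 80%. The colleague's concern is answered by the negative-control mimic, although the responsible targets and the role of endogenous miR-100-5p remain separate questions.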